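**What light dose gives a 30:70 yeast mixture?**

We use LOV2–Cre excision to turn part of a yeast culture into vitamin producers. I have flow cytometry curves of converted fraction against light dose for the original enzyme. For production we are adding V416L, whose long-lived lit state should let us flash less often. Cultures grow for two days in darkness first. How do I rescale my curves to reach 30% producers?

**Best answer**

You need new curves, starting with the unlit fraction. Expect a recovery mutation to raise dark activity, because such changes often damage the cage. Excision is permanent, so two days of leak could carry you past 30% before the first flash.

Grow the parent, V416L and several alternatives for the full two days at production temperature, then test them with and without light. Drop any that leak heavily or fail to respond.

For the survivors, measure the dark fraction D and the ceiling C under prolonged illumination. The induction you need is (0.30 − D)/(C − D). If D exceeds 0.30, no dose will work.

Next, measure (light − D)/(C − D) across pulse schedules and choose one that gives the required value. Do not stretch the gaps by the published lifetime ratio, since deactivation in a fusion can change far less than recovery in isolated LOV2.

Reports of leak are limited and mixed, so yours may be fine. The two-day dark culture will tell you.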